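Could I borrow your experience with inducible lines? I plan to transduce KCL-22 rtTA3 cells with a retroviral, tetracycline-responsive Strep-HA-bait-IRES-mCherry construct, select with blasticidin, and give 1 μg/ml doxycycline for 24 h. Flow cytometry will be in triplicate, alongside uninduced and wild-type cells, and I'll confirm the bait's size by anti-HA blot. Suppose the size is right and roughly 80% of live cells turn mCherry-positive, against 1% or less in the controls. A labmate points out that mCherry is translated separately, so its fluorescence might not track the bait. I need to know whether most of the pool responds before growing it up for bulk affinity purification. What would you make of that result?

With about 80% positive against 1% or less in the controls, the obvious reading is that most of your pool responds to doxycycline.

Could separate translation undo that? The IRES lets ribosomes start mCherry independently, but both proteins come from one mRNA, so a red cell has switched on the transcript that encodes the bait. Their translation rates and half-lives can differ, which means brightness won't tell you the amount of bait, but you are only counting responders. To mislead you, a large share of the red cells would have to carry a construct that had lost the bait while keeping inducible mCherry. That is unlikely in a freshly selected pool with many independent integrations, and the correctly sized HA band shows that the full-length protein is made and accumulates. Bulk purification also averages over differences between cells.

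So the reading holds, and roughly four in five cells respond. I'd grow the pool up under blasticidin, induce with 1 μg/ml doxycycline for 24 h, and go ahead with the purification.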